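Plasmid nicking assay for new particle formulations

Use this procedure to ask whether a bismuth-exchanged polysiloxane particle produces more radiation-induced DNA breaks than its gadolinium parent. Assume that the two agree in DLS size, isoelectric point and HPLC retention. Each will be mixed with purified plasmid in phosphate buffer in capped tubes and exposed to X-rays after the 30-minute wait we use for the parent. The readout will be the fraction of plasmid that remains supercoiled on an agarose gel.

1. Use the same 30-minute wait for both formulations. A borrowed interval is a problem in mice, where a metal-exchanged particle can match its parent on these tests yet remain much longer in blood and tumor. Here the particles sit in capped tubes of buffer, with no circulation, kidneys or blood proteins. All the metal added is still there when the beam comes on.

2. Prepare one plasmid master mix and divide it among the tubes. Buffer components scavenge radicals, so a common mix keeps the background rate of damage equal.

3. Add parent or derivative at the same total metal concentration, and add buffer alone to a third set. Bring all tubes to the same volume and prepare each condition in triplicate. The particle-free set gives the damage caused by radiation alone.

4. Set aside unirradiated tubes from every set. They show how much plasmid is nicked without X-rays.

5. After the wait, irradiate the remaining tubes across the standard dose series in the calibrated rack. Fixed geometry ensures that matching tubes receive matching exposures.

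6. Add loading dye, run the samples on an agarose gel, stain it and image it without saturating the bands. Supercoiled, nicked and linear plasmid migrate differently, so each can be measured in a single lane.

7. Calculate the supercoiled fraction in each lane, applying the usual staining correction. Divide it by the fraction in the corresponding unirradiated sample and take the negative natural logarithm. Because breaks occur approximately at random, this gives the mean number of induced breaks per plasmid.

8. Fit breaks against dose over the linear range, and divide each particle's slope by the particle-free slope. Report these two enhancement factors side by side, both obtained with the standard 30-minute wait.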